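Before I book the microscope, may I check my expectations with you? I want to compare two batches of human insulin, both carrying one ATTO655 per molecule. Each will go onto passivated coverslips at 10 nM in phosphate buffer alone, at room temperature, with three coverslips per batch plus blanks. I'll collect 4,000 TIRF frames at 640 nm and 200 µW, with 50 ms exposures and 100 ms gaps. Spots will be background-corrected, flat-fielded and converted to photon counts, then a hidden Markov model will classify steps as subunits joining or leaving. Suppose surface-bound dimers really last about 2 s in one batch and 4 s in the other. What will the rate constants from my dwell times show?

Lifetimes of 2 and 4 s span about 13 and 27 frames at 150 ms per cycle, so both are resolvable. The question is whether anything besides dissociation ends a dwell.

The label and laser could, since a bleached dye resembles a departing subunit. Shrinking the twofold difference to 1.5-fold would require an added loss rate of 0.25 per second, meaning each of the two dyes survives only about 8 s. However, 200 µW over a typical field gives roughly 3 to 10 W/cm², applied for a third of the time, and ATTO655 is very photostable. Survival of minutes is a reasonable rough estimate, adding around 0.01 to 0.02 per second.

The buffer and protein could also make the dye blink. ATTO655 enters long dark states with reductants, especially without oxygen, but aerated phosphate provides neither condition. Its strongest amino acid quencher is tryptophan, which insulin lacks. Tyrosine quenches more weakly, and brief contacts average out within 50 ms. The dye might alter dimer stability, but the supposed lifetimes already describe labelled, surface-bound material, as they do any effect of the passivation or room temperature.

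Tubes, tips and imperfectly coated glass can adsorb appreciable insulin at 10 nM without carrier protein. That would reduce arrivals and bias association constants calculated from nominal concentration, but would leave first-order dissociation unchanged. Phosphate supplies no zinc or phenolic ligand to stabilise hexamers, while background correction and flat-fielding help keep single-dye steps comparable across the field.

The dwell times should therefore give dimer loss rates near 0.5 and 0.25 per second, recovering the twofold difference, with the longer-lived batch having the smaller constant. The fit should use the full 150 ms interval, allow for missed one-frame events, and count transitions to larger oligomers separately from dissociation. Bleaching and blinking are unlikely to change that comparison, so the booking can go ahead.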